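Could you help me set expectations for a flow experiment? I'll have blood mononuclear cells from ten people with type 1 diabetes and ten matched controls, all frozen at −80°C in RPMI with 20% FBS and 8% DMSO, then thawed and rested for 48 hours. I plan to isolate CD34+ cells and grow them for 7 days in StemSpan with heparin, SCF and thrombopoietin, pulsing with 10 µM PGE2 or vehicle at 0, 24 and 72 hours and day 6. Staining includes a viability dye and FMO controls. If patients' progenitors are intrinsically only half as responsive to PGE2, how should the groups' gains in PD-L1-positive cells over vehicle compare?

PGE2 acts on progenitors largely through EP2 and EP4 receptors and cyclic AMP, and the PD-L1 you stain on day 7 will reflect protein made during culture. Subtracting each donor's vehicle value isolates the response to treatment.

Freezing kills some cells and temporarily stresses the survivors, so could it distort that response? Your cells get two days of recovery and a week of growth, during which surface proteins turn over and many cells divide, and the viability dye excludes dead ones. Both groups, and each donor's two cultures, also share the same freezing history. To create or erase a twofold difference, freezing would need a lasting effect specific to one group, and there is little reason to expect that.

The patients' gain should therefore be about half the controls', provided the positive fraction is not near its ceiling. For illustration, if controls gain 20 percentage points over vehicle, patients should gain about 10. Individual donors will scatter and may overlap, so compare the ten vehicle-subtracted gains in each group.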